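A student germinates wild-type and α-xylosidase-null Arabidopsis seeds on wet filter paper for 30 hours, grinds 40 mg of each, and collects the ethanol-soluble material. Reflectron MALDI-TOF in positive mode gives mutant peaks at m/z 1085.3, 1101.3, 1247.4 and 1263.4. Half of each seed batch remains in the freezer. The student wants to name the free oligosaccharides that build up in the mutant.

An ion's mass is the sum of the sugar, any modification, and whatever supplies the charge. The 162 Da spacing suggests Hex₄Pent₃ and Hex₅Pent₃, but the 16 Da spacing has two possible sources:

K − Na = 38.964 − 22.990 = 15.974 Da.

One additional O = 15.995 Da.

Their 0.021 Da difference demands resolving power beyond 50,000. Routine MALDI therefore supports only the label "potassium adduct, oxidized sodium adduct, or both." Choosing potassium by habit could erase a major product, because these germinating mutants can accumulate oxidized oligosaccharides.

Now let the charge come from losing a proton. Both metal adducts correspond to a single [M−H]⁻ ion, whereas an oxidized molecule remains 15.995 Da heavier. The predicted pairs become 1061.341/1077.336 and 1223.394/1239.389.

Fragmentation then locates the oxygen. Cross-ring cleavage removes 120 Da from an ordinary 4-substituted reducing-end hexose. If the oxygen leaves with that piece, the loss becomes 136 Da, and 1061 − 120 and 1077 − 136 both equal 941.

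The student should test these predictions as follows.

1. Extract the remaining seeds without glycanase at 70% ethanol, treating an unmodified standard identically to expose oxidation during preparation.
2. Centrifuge, evaporate the supernatants and dissolve the residues in water.
3. Couple size-exclusion chromatography, in 50 mM ammonium formate with 0.1% formic acid, to high-resolution negative-mode electrospray.
4. Search for both members of every predicted pair.
5. Fragment the heavier ions. For 1077, seek 941, together with 131, 149 and 293 for xylosyl side chains and 647 and 353 for backbone cleavages. Assignments lacking usable fragments stay tentative.
6. Compare each form separately between genotypes, relative to sucrose if its level is stable.

Molar proportions require standards, since oxidation may improve negative-mode ionization. Identifying the extra oxygen also leaves its cause and biological function open.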